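Dear colleague,

Scoring damage in cultured cells is supposed to count the infectious particles in a Newcastle disease vaccine stock. Some cells become infected while hardly changing in appearance, however, so infected wells are passed over and the count comes out low.

Plating to count bacteria that have escaped dependence on a cell-wall nutrient also falls short on ordinary agar, probably because frail escapees burst. Replicates can agree beautifully nonetheless. Each method sees its target only when something further goes right.

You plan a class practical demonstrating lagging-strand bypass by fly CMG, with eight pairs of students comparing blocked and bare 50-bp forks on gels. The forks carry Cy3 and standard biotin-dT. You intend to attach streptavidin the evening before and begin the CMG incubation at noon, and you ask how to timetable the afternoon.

Your gel, too, sees bypass only when something further goes right, so it can understate it. Loading is your equivalent of visible damage or colony growth. Pre-attached protein can halve unwinding here, probably by getting in the way of loading, and the whole class could agree on a barrier that moving CMG readily passes.

You needn't change detection methods, just the timetable. At noon, load CMG onto bare forks with 0.1 mM ATPγS at 37°C. At two, add the roadblock, provisionally allowing 5–10 minutes. Then add 2.5 mM ATP with free biotin for ten minutes at 30°C. Buy traptavidin, since streptavidin dissociates from this duplex attachment, and spend the previous evening checking saturation time and helicase-free retention on the duplex.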